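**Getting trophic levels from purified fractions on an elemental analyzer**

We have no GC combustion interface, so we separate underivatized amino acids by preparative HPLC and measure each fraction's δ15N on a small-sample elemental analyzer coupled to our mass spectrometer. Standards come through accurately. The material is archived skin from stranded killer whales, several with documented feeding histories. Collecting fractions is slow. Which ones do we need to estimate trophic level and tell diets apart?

**Best answer:** Prioritize proline and phenylalanine, for TP = 1 + (Pro − Phe − 3.1)/4.5. The usual glutamic acid calculation reads low on any instrument, because the cause is biological.

Proline yields sensible estimates in Norwegian killer whale skin, but labs' results differ and it can misrank species. First confirm that your documented animals fall near one plus their diet-weighted prey TP. If they do, compare skin within one population only.

For subtler distinctions, don't count on threonine. Also collect Ala, Asp, Glu, Gly, Leu, Lys and Ser, and cluster all nine untransformed values.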